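In albumin medium, mouse blood stem cells keep multiplying despite drugs that dampen interferon signalling and slow them in polyvinyl alcohol medium. Cytokines released in the albumin cultures possibly replace the missing signal, though drug binding by albumin hasn't been excluded.

Similarly, a lamin mutant that assembles poorly can still line the nucleus, held there by its lipid anchor. The defect appears once the anchor is removed. In each case, the test becomes informative when a possible backup is withdrawn.

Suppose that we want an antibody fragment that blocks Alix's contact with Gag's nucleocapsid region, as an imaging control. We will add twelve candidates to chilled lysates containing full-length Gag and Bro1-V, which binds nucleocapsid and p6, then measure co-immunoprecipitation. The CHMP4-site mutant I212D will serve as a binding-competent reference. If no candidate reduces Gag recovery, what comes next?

This screen attacks one connection while leaving another able to maintain the signal. The p6 contact acts like the lipid anchor, so useful blockers could be discarded, and higher doses need not expose them.

The reference mutant itself illustrates how a full-length partner hides a lost contact. I212D binds whole Gag but not detectably Gag lacking p6, so it cannot be treated as defective only in CHMP4 binding. Rescreen with p6-deleted Gag, using untreated wild-type Bro1-V as the positive control and I212D as the negative. Then test hits against nucleocapsid-deleted Gag, where a selective blocker should leave binding intact.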